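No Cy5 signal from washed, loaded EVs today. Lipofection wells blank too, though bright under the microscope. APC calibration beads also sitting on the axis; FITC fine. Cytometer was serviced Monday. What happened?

Most likely the red laser or its detection path was left out of action after Monday's service. The APC beads don't depend on my loading, and the lipofected cells are visibly bright, so the fault is in the cytometer. Normal FITC shows that the blue laser and basic fluidics work. Today's run says nothing about the EVs either way.

My first suspect is a red laser that is disabled, shuttered or unplugged. I'll check its status and power in the software, restart and let it warm up. Next is a wrong laser delay or alignment, which the daily QC with setup beads should flag and, for delay, often corrects. Third is a misplaced filter or a reset configuration, so I'll confirm that the APC detector has its usual bandpass, around 660/20, and that its voltage and channel assignment match my last good run.

The quickest way to separate these is to run the beads with compensation off and view every red-laser channel while raising the voltage. If other red channels see them, the problem is the APC filter, detector or settings. If all are blank, it is the laser, delay or alignment. Where the instrument allows it, I can step the delay or widen the window extension, and a returning signal would point to timing. If the laser won't emit or QC still fails, I'll send the facility manager today's bead files and a pre-service set and ask for the engineer back, since alignment is their job.

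Meanwhile, I'll keep any remaining cells on ice in the dark and try another cytometer with a 633 or 640 nm laser today. Failing that, I'll fix them, controls included, in 2% formaldehyde for 15 minutes, wash, and hold them at 4 °C to run within a few days. Imaging any spare EV wells would give me a provisional answer. Once the beads are back in position, I'll run the lipofection control first and then the EV samples, with the loading protocol unchanged.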